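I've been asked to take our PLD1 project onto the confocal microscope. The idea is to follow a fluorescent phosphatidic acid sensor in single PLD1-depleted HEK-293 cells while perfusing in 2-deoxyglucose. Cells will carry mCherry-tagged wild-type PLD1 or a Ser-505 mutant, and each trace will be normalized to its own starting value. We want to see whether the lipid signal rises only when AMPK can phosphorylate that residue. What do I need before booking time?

The normalization worries me. Every trace starts at one, so an enzyme that does nothing would look just like a healthy enzyme that can't be stimulated. Red fluorescence would tell me only that the protein is there.

That makes the substitution my main decision. I'd normally pick alanine, and I still would at another site, with a check of resting activity. But S505A apparently has no basal lipase activity. I can't call that settled, yet if it holds, a flat trace would say nothing about phosphorylation. S505Q keeps near-normal basal activity in these cells, escapes AMPK phosphorylation and doesn't respond to 2-deoxyglucose.

The sensor also sees phosphatidic acid from other pathways, so I need a direct lipase assay. After sequencing the full constructs, I'll measure unstimulated activity for both tagged proteins, subtract the mCherry-only background, and compare them at matched expression on a blot. I'll confirm loss of phosphorylation too.

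I'll clone S505Q and book the microscope once its basal activity matches wild type.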